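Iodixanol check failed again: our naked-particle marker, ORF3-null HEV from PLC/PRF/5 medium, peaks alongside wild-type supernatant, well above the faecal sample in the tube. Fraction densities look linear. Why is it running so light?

Your gradient is probably fine, and the marker is the problem. ORF3 drives the usual route of quasi-enveloped release, but deleting it doesn't guarantee that whatever reaches the medium is naked. PLC/PRF/5 cells can release ORF3-null HEV at near wild-type RNA levels, still wrapped in membrane, possibly via the trans-Golgi network, so it bands at much the same density as wild type. This may not hold for every strain, so confirm it on your stock.

The quickest test is to split the sample, treat half with 1% sodium deoxycholate for 2 hours at 37°C, and rerun both beside treated wild type and the faecal sample. A shift towards the faecal peak means lipid was keeping it light. In iodixanol, expect roughly 1.08 to 1.17 g/mL for membrane-associated virus, depending on the producer line, and 1.20 to 1.25 for naked particles. Detergent-treated virus can fall a little short of the faecal position, and adding trypsin strips it more completely, though trypsin can clip the capsid.

If it doesn't shift, consider what you're measuring. Culture medium contains abundant secreted ORF2 that isn't in virions, doesn't need ORF3 for release, and stays high in the tube. If you located the peak by antigen ELISA or Western, suspect this first and run RT-qPCR on the fractions you already have. If you used RT-qPCR on a transfection harvest, leftover input RNA can mislead you, so nuclease-treat after detergent to count only encapsidated genomes.

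Reversion or wild-type contamination is less likely, and a high extracellular titre from these cells doesn't imply either, but sequence across the mutation if the stock has been passaged.

For the next run, use the faecal material as your naked marker, since it's already behaving. If that's scarce, use deoxycholate-treated supernatant or detergent-treated, clarified cell lysate, checked once against the faecal peak and frozen in single-use aliquots. Compare peaks by measured density, because fraction numbers drift between tubes.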